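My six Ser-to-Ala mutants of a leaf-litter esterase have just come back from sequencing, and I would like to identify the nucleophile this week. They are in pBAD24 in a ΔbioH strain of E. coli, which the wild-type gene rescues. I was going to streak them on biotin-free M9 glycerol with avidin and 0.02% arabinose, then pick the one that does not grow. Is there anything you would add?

Add plates without arabinose and make your call on those, as long as the wild type grows there and an empty vector does not. If the wild type cannot, use the least arabinose that supports it. E. coli requires so little biotin that even the nucleophile mutant might grow when overexpressed, leaving you with six apparent positives. Keep the induced plates for comparison: growth only with arabinose is consistent with a missing nucleophile, as is failure on both. Check candidates as purified proteins at several concentrations, because instability can produce either pattern.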